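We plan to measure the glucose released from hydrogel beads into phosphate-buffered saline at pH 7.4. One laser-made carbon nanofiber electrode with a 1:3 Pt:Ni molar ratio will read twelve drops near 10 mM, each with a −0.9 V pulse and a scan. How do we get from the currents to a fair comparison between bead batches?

Write the oxidation current on scan n as I(n) = s(n) × f(c), assuming that electrode sensitivity s simply multiplies the response to concentration c. Two equal samples then give I(n)/I(1) = s(n)/s(1), so a fair comparison requires steady sensitivity. On this electrode, however, the current falls with successive scans despite the pulse, making later batches look poorer. The step that preserves it is a hold at −0.2 V versus Ag/AgCl, which works better than 0 or +0.2 V. Apply that hold for 60 s after every scan, in the same drop, and then change the drop.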